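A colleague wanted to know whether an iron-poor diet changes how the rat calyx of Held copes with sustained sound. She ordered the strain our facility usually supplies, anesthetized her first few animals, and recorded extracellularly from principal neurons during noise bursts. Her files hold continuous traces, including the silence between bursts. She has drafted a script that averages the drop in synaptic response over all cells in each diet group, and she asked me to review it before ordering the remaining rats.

Before ordering, count spikes in those silent stretches. A calyx that fires rapidly without sound is probably already depressed, so noise can weaken it little further. Two diet groups could then look alike despite a real synaptic difference.

For each cell, measure the EPSP's maximum rate of rise, divide its mean over the burst's last 50 ms by the pre-sound mean, and plot that ratio against spontaneous rate. If most cells fire quickly and have ratios near one, pilot a quieter strain. In mice, young adult C57BL/6J is the appropriate choice, because 129S2 × C57BL/6J hybrids fire about twice as fast and barely depress.

Replace the single average with separate diet comparisons for slow and fast cells, giving the slow ones most weight. About 20 Hz is the dividing line in mice, but that guidance rests on limited evidence, so her own plot must establish whether it suits rats. She should also confirm that spontaneous and evoked rates match between diets, since faster resting firing alone could pass for reduced depression.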